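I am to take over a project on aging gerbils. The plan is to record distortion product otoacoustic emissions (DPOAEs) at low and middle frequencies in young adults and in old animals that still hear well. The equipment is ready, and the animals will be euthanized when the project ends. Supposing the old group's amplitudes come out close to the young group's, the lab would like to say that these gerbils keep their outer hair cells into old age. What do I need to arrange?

The proposed sentence is about cells, so I need tissue. In aging mice that hear well while slowly losing outer hair cells from the apex, emissions can stay nearly youthful with roughly half to three quarters of those cells gone at the nominally matching place. The reason is unknown. I can't assume that gerbils behave the same way, but it is a risk, since any DPOAE sums activity over a stretch of cochlea.

1. I will fix the cochleae of the recorded ears, young and old, and keep them matched to their recordings.
2. I will label them with anti-myosin VI and phalloidin. The mouse amounts, 5 μg/mL and 4 units/mL respectively, are a starting point to check on young gerbil tissue.
3. I will use a gerbil frequency map to find the place for each recorded tone, covering apex through base. Mouse distances won't transfer, and an intact base won't vouch for the apex.
4. At each place I will count inner and outer hair cells separately over 100 μm.
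5. I will calculate percent survival as 100 × count / mean count at that place in young adults from our colony.
6. I will set survival beside the amplitude change at each frequency, and keep low counts even where the emission looks normal.

Counting is terminal, takes a few days and won't tell me whether the survivors work, so the recordings still matter.

If the lab wants to screen by DPOAE later, I should first record about five young and five old gerbils at usual and lower stimulus levels and count those ears. Lower levels aren't known to expose hidden loss. If both measures fall together, we can screen and count occasionally. If only counts fall, we need histology. If neither falls, the screen's sensitivity is still untested.

I will book the dissections now. Without counts, I will report amplitudes and state that substantial outer hair cell loss cannot be excluded.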